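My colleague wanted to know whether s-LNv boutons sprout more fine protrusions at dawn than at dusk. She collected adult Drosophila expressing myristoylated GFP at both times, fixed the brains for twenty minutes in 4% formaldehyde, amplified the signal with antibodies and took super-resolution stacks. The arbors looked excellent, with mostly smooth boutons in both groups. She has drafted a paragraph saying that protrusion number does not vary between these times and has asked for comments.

The conclusion is premature, because fixation itself can leave these boutons smooth. In life they bear many thin filopodia, which vanish even when the larger branches are well preserved. Antibodies and extra resolution cannot retrieve them, and stronger fixation should not be assumed to help.

Repeat the comparison without fixing. Use offset light cycles so that dawn and dusk flies can be alternated. Hold temperature and reporter dosage constant, as both temperature and membrane reporters may influence remodelling. Dissect brains singly in physiological saline, sparing the dorsal surface, and attach them to poly-lysine glass with the posterior face towards a water-immersion lens. Support any coverslip on spacers.

Record native GFP immediately with quick, dim scans. About 15 minutes from dissection is a provisional limit, so log delays and use repeated pilot stacks to see when deterioration starts. Score blind, reporting filopodia per bouton and per terminal for each brain.

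Before returning to any fixative, image identical terminals before and after treatment at both times, and calculate retention as fixed count divided by live count.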